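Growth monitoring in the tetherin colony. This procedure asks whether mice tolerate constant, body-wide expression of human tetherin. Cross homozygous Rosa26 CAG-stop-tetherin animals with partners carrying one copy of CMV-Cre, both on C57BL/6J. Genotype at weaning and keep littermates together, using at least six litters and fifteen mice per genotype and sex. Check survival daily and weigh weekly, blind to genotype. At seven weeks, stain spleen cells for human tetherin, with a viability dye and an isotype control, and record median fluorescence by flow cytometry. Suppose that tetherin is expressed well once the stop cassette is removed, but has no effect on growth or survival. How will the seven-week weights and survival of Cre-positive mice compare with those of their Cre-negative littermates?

Every pup inherits one copy of the stop-tetherin allele, and about half inherit Cre. CMV-Cre removes the stop cassette early in development and across tissues, so the comparison is between expressing and non-expressing littermates that share a background, mother and cage. The commonly used CMV-Cre line is X-linked, so with that line use carrier mothers to obtain both genotypes in both sexes.

The groups differ in Cre as well as tetherin, which raises the question of whether Cre could itself impair growth. High Cre levels can damage DNA and slow cell division. To change this result, though, a single copy would have to cause a loss of weight or viability large enough to stand out from normal variation. CMV-Cre is a routine deleter whose carriers are ordinarily healthy and fertile, so an effect of that size is unlikely.

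At seven weeks, C57BL/6J males weigh roughly 21 to 25 g and females roughly 17 to 20 g, with a standard deviation of about 1 to 2 g within each sex. Compare genotypes within sex and include litter in the analysis. Fifteen mice per group will give a 95% confidence interval on the difference of roughly plus or minus 1 g. Deaths between weaning and seven weeks are rare in healthy animals, so an isolated loss in either group means little.

Live spleen cells from Cre-positive mice should show a clear rise in median tetherin fluorescence, while those from Cre-negative mice should sit near the isotype control. This confirms that the animals being weighed really do express the protein.

Cre-positive mice should therefore have essentially the same seven-week weights as Cre-negative littermates of the same sex, with overlapping growth curves and survival at or near 100% in both groups.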